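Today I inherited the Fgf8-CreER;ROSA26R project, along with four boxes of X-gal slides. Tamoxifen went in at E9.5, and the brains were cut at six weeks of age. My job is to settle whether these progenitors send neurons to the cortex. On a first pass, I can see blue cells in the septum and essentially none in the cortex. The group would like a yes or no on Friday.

I have to establish first whether the right progenitors ever recombined. A pulse marks cells about 12 to 48 hours afterward, and in this lineage dosing at E9.5 instead of E8.5 can lose much of the cortical label. I will compare those days, confirm that Cre activity precedes the neurons' birth, and see whether the driver has a neomycin cassette that needs removing. ROSA26R can stain most adult forebrain neurons, so blaming it now would be premature.

Still, a "no" also assumes that descendants keep expressing lacZ. There are qualitative signs that ROSA26R skips some Fgf8-CreER and Fgf17-CreER neurons, already in late embryos. Nobody knows why, and labs get different results, so I should test it here. I will set up a parallel Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross and compare corresponding E18.5 sections after identical dosing. Tau will not show progenitors, but cortical neurons visible only with it would implicate ROSA26R.

On Friday I can say that this driver, pulse and reporter revealed no cortical contribution, and that the question remains open.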